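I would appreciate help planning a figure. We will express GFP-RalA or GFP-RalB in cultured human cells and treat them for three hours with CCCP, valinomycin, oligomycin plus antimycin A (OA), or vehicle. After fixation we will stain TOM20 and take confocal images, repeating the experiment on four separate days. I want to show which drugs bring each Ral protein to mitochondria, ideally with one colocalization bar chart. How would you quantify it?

Choose the metric separately for each drug, because a single overlap chart risks showing real relocalization as no response.

In cultured human cells, tagged RalA and RalB mainly form puncta beside mitochondria after CCCP, and rings around them after valinomycin or OA. Overlap picks up the OA response. It misses nearby RalA after CCCP or valinomycin, a point that comes from practical experience rather than a measured comparison. Signal just beyond the TOM20 mask earns no credit, and seeing rings does not tell you which metric will work.

1. Acquire randomly chosen fields on each of the four days, with matched settings for drugs and vehicle.
2. For every drug and each Ral protein, look at the images and run line profiles across the GFP structures and neighbouring mitochondria. Spend your care here. Assign overlap when the two peaks coincide and proximity when they are offset.
3. For proximity, reduce noise with a median filter, remove diffuse background with a top-hat filter, and threshold each channel.
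4. Average the two binary masks into one image.
5. Scan it with a window, starting at 64 × 64 pixels. Multiply each window's mean nonzero value by whichever is smaller, the GFP-to-TOM20 ratio or its inverse.
6. Average the nonzero window scores for each field.
7. Score vehicle with the same metric as the drug it is compared with, and treat the four days as your replicates.

Describe a higher index as relocalization near mitochondria, since confocal resolution of roughly 200–250 nm cannot establish membrane contact.

Build the figure as an overlap panel and a proximity panel, each with its own vehicle bars and an example profile. For RalA, expect to put OA in the first and CCCP and valinomycin in the second, and place RalB according to its own profiles.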